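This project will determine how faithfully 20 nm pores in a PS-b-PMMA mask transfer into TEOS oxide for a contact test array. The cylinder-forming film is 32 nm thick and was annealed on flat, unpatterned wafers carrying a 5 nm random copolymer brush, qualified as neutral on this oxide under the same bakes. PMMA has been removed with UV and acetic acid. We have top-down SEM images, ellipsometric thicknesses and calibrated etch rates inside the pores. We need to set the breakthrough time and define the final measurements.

We will set the breakthrough time from the brush thickness.

A much larger allowance would be needed in guide holes with PS-wetting walls and a PMMA-wetting floor, a pairing that a styrene-rich brush can produce on carbon and TEOS. Such a floor gathers its own PMMA layer, with tens of nanometers of PS between it and the cylinder. Our wafers have no guide walls, and neutrality was established on the oxide itself. The conditions for that plug are absent, so the standard procedure applies.

1. We will calculate the directional oxygen plasma time as 5 nm divided by the in-pore etch rate, plus the standard overetch.

2. We will multiply that time by the top-surface PS etch rate and confirm that the remaining mask can withstand the oxide etch.

3. We will transfer the pattern with fluorocarbon plasma, strip the polymer, and image the center and edge of each wafer.

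4. We will report transfer yield as oxide hole density divided by mask pore density, and etch bias as mean oxide diameter minus mean mask diameter.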